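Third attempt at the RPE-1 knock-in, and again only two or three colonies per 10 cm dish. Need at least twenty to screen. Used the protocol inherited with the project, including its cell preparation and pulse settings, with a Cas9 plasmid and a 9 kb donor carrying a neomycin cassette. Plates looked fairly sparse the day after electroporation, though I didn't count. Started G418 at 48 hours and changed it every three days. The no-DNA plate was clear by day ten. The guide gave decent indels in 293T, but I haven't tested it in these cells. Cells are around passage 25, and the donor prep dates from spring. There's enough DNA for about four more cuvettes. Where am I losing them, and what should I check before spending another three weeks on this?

My best bet is that you're losing them at electroporation, given the sparse plates. Spend one cuvette's worth of DNA on checks first.

- Pulse GFP plasmid at three voltages, alongside no-DNA and unpulsed controls. Count at 24 hours, aiming for 50% survival and 30% GFP. If the protocol includes synchronization or long waits in buffer, drop them.
- Run the donor on a gel. If it's degraded, or only DNA-containing cuvettes die, make an endotoxin-free prep.
- Check indels in RPE-1 at 72 hours. Good delivery with poor cutting calls for another guide or Cas9 RNP.

If those pass, suspect p53 arrest after cutting, and try transient p53 knockdown. Your G418 works, but delay it until day four for recovery. Expand existing colonies for junction PCR, since one may already be right.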